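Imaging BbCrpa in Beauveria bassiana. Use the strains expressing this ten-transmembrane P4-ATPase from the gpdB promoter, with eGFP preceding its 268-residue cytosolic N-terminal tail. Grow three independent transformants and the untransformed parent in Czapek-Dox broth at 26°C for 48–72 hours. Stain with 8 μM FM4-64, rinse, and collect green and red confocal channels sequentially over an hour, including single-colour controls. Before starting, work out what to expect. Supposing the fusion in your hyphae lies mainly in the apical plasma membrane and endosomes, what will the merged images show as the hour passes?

The green channel reports folded eGFP, while the red reports whichever membranes FM4-64 has reached. The dye enters the outer leaflet of the plasma membrane and moves inward by endocytosis, so the red pattern changes against a broadly steady green one.

Acidic endosomes could quench eGFP if it faced their lumen. Here it sits on a cytosolic tail and stays at cytosolic pH in both locations. Substantial loss would require sorting into internal vesicles or the vacuolar lumen, which is not where most of this fusion is supposed to lie. Being on opposite faces of a membrane does not prevent overlap, since that separation is far below optical resolution.

Autofluorescence in older hyphae or leakage between channels could mimic overlap, but would have to rival a strongly expressed fusion and follow the same structures. Sequential collection and single-colour controls address leakage. Without the fusion, as in the stained parent, the same red progression should appear with only faint background green.

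The merged images should therefore first show a yellow apical outline, redder membrane farther back, and green internal puncta. Over roughly 5–30 minutes, many puncta should turn yellow or orange as dye reaches the endosomes, although fast-moving ones may show slightly offset colours. Towards the end of the hour, the apical rim may become greener as surface dye is depleted, while vacuolar membranes lacking the fusion emerge as red rings. Overlap should appear first at the tip surface and then in endosomes.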